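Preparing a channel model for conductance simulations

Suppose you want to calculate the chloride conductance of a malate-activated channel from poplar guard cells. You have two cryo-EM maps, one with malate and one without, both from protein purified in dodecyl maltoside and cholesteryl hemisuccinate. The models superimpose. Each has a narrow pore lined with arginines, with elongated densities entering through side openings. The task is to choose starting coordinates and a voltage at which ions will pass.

Neither model is yet a sound starting point. Cholesteryl hemisuccinate (CHS) can lodge its sterol in a side opening while its succinate takes the arginines that would bind malate. This appears to hold the pore in a lipid-plugged state, and a simulation would inherit that bias. Excess malate gives no assurance, because CHS concentrates in the micelle.

Obtain new coordinates first. Purify without CHS from solubilization onward, change nothing else, and image with and without malate. Classify old and new particles equally thoroughly on the pore and side openings, with no symmetry imposed. Judge classes by lipid density, bound malate and side chains, since plugged and unplugged backbones may be nearly identical.

Calculate pore radii with and without the modeled lipids, remembering that bare chloride needs about 1.8 Å. If a wide, unplugged, malate-bound class appears, simulate it under voltage, although it may need further rearrangement to conduct.

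CHS competition is an inference from a single channel, so the new preparation is your check. If it changes nothing, pursue structures in bilayers and under voltage.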